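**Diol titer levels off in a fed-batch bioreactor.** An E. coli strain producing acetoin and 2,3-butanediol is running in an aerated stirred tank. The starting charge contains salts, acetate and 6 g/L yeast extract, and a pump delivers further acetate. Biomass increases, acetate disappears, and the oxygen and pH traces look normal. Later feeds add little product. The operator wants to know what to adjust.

**Likely cause.** The early product may have come from the extract. Growth and acetate uptake do not prove conversion, so feeding faster may achieve nothing.

**Diagnosis.** Run the vessel without acetate. Subtract its combined acetoin and butanediol from that of the fed run, then divide by acetate consumed, using masses to allow for volume changes. A value near zero means the recipe itself must change.

**Remedy.** Leave out the extract. Charge the tank with mineral medium, trace metals, vitamins, 5 g/L acetate and 0.88 g/L aspartate. Keep the vitamins even if flasks manage without them, since omission can cost about half the reactor yield. Use an ldhA adhE deletion strain if possible, however well the tank is aerated.

Passage the seed twice in this medium and transfer it during exponential growth. Maintain 30°C and pH near 7, and restore acetate to 4 g/L in pulses, with no further aspartate.

**Verification.** Repeat the blank and look for roughly 0.07–0.09 g/g net. Experience is limited to E. coli W derivatives, so titrate aspartate for your own host.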